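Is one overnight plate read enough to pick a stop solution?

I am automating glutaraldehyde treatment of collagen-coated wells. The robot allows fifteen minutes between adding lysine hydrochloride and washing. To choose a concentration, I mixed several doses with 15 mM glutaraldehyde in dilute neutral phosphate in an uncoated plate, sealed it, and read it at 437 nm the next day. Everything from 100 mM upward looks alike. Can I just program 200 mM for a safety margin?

Your read tells you where the wells finish, whereas the robot needs the one that is furthest along at minute fifteen. Those are separate questions. Each increase in lysine hydrochloride is also an increase in salt, which can retard the reaction so much that 200 mM colors more slowly than a tenth of that dose.

Switch the reader to kinetic mode. Set up replicate wells at 20, 50, 100, 150 and 200 mM, with equal volumes and matched pH. Give an extra column 50 mM lysine plus 150 mM NaCl. A slowdown in that column implicates salt, although it cannot separate chloride from ionic strength.

Start the wells together, read every five minutes for half an hour, then seal and reread at 24 hours. After subtracting blanks, calculate X = A(15 min)/A∞, where A∞ is the late value common to the high doses. Scaling each well to its own endpoint would flatter low doses that never finish.

Program the dose with the largest X. Around 50 mM is plausible but only thinly supported. Keep the wash, and check residual aldehyde directly if cells will follow, because color misses some products.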